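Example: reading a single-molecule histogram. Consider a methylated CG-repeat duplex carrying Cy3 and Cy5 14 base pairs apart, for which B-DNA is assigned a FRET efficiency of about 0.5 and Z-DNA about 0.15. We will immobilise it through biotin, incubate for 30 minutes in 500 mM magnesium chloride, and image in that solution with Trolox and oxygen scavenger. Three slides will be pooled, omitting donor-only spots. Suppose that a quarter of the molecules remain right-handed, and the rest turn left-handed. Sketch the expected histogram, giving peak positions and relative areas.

The FRET assignments carry over as long as the dyes behave normally and each molecule holds its conformation long enough to be measured. A methylated CG repeat suits this well. Methylation favours Z-DNA, and B–Z exchange is generally slow compared with camera frames, so you should see separate populations with little averaging. Imaging in the incubation solution also avoids reversion after a buffer change.

One concern is that 500 mM magnesium could alter dye brightness, stacking or duplex geometry and lower FRET without any change of handedness. To move a molecule from 0.5 to 0.15, however, it would have to increase the dye separation by about a third, or cut the transfer rate relative to donor decay nearly sixfold. Ordinary salt effects on Cy3 and Cy5 attached to a short, stiff duplex are much smaller. They might move both peaks by a few hundredths, but are unlikely to create a separate low-FRET population. A similarly labelled duplex that cannot form Z-DNA would confirm this.

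The other concern is that the Z peak lies near the donor-only signal, so a crude efficiency cutoff could remove real Z molecules. An efficiency of 0.15 is normally distinguishable from zero after leakage correction, and your Trolox and scavenger limit blinking and bleaching. Identifying donor-only spots by direct Cy5 excitation makes the separation cleaner still.

Your sketch should show two peaks on a FRET axis from 0 to 1: a large Z-DNA peak at about 0.15 containing 75% of the area, and a smaller B-DNA peak at about 0.5 containing 25%. With widths of roughly 0.05–0.08 in standard deviation, there will be a clear valley around 0.3–0.35 and no separate peak at zero. The areas are in a 3:1 ratio, and the heights will be too if the widths are similar.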